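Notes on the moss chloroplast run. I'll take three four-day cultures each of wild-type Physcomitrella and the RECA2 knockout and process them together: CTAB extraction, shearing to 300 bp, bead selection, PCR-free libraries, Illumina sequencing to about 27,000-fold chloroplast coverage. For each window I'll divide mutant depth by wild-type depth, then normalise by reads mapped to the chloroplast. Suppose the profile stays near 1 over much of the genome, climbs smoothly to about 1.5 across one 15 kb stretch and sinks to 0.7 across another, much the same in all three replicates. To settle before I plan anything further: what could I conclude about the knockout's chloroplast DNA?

A handling artefact would have to favour particular chloroplast regions by 30–50%, and do so differently in the two genotypes in every replicate.

CTAB, chloroform extraction and alcohol precipitation can lose small fragments or alter total plastid DNA recovery. Uniform losses disappear on normalising to chloroplast reads, however, and these reagents have little means of selecting one 15 kb stretch. Shearing, bead selection and warm enzymatic steps can under-recover very AT-rich fragments, which matters in an AT-rich plastid genome. Yet both genotypes have essentially the same sequence and are processed together without PCR, so this bias should largely divide out. Any remainder would track local base composition and be unlikely to produce broad, smooth, reproducible changes of this size. Reads from nuclear copies of plastid DNA are negligible against 27,000-fold coverage.

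The profile therefore supports a real, region-specific change in chloroplast DNA copy number in the RECA2 knockout. Relative to the genome-wide average, one stretch reaches about 50% above its wild-type representation and another falls about 30% below. This fits a role for RECA2 in maintaining even representation of the genome. It does not establish total chloroplast DNA per cell, or distinguish altered replication from recombination or degradation as the cause.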